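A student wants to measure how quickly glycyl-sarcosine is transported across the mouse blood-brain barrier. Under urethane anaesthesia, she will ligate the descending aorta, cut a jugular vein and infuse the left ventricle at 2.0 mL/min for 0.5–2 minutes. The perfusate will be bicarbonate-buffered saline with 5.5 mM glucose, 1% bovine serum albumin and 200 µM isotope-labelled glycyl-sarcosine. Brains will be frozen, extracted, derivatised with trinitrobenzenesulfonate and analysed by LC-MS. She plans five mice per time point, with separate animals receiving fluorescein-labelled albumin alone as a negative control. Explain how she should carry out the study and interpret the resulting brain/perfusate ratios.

Because her albumin controls never receive glycyl-sarcosine, they cannot show whether the peptide itself opens the barrier. However, 200 µM adds only about 0.2 mOsm to a roughly 300 mOsm solution, whereas osmotic opening takes hundreds more. This fairly inert dipeptide is also no detergent or polycation, and exposure lasts two minutes at most. Peptide-induced leakage is therefore very unlikely, and her design can stand.

She should use warmed, oxygenated perfusate at pH 7.4, stop at 0.5, 1, 1.5 or 2 minutes by decapitation, and promptly weigh and freeze each brain. Have her add a distinguishable internal standard before extraction, calibrate in brain matrix and assay the perfusate too. The free glycine amino group will react with trinitrobenzenesulfonate.

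Dividing the amount per gram of brain by the amount per microlitre of perfusate gives the ratio in µL/g. Plotted against time, its linear slope is the influx clearance, and its intercept approximates vascular space. Albumin should stay flat at roughly 10 µL/g. A peptide ratio rising steadily above that supports passage across the barrier, while a flat one means no measurable uptake. Each 1 µL/g per minute corresponds to 0.2 nmol/g per minute. Attributing uptake to a carrier would additionally require saturation or competition experiments.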